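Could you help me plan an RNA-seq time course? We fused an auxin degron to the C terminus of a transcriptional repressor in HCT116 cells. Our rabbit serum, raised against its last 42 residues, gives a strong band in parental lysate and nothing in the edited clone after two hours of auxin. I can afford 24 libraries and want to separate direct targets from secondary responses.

A missing band shows depletion only if the antibody can detect the fusion. Tagging a short tail can abolish a serum's binding, even after denaturation, so your repressor may still be there.

Before making libraries, blot parental and edited cells with and without auxin, using your serum and an antibody against a distant region. Require a band at native plus tag mass in untreated edited cells. With an antibody that shows it, calculate depletion over time as 1 − (treated / untreated), using loading-normalised signals in the linear range. Then sample RNA soon after the band falls and again later, with untreated controls.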